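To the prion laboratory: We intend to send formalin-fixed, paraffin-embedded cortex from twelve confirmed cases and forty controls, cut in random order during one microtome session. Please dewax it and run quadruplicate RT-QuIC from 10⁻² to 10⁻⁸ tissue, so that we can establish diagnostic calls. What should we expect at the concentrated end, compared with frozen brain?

You are carrying an assay over to differently processed material. Processing can change the direction in which a test fails, so familiar expectations may point you towards the wrong error.

Concentrated frozen brain inhibits, whereas your cases should amplify at 10⁻² and 10⁻³, probably because dewaxing removes inhibitors. Some controls may react too, usually in one well, and resemble weak disease. We can't predict whether yours will, as laboratories differ for unknown reasons. Interleaving cases and controls also allows carry-over.

Please use a new blade to shave off each block's surface and a further new blade for its sections. Keep the blocks available. If controls react, we will need clean recuts, because repetition may dispel a sporadic signal yet leave contamination intact. After that, we will pick the single dilution that best distinguishes your cases from controls and use it for all calls, looking first at 10⁻⁴ tissue, which is 1:1,000 of a 10% homogenate.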